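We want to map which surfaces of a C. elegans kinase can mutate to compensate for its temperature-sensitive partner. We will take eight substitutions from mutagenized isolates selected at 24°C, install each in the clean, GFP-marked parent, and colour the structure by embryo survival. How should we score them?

You are sorting effects of unequal strength with a readout that has a floor. Any single stringency can turn "less" into "none". Embryonic neurons illustrate this: stripes of guidance protein that repel one population leave another apparently indifferent, yet the second gathers on stronger stripes.

Your isolates may have needed other variants to survive 24°C. Alone, a useful substitution could give almost no hatching there, leaving a real surface blank on your map.

So score at slightly milder temperatures as well, because half a degree can uncover suppression. Begin with 24, 23.5 and 23°C, making sure the series reaches the point where parental survivors first appear. Include the parent and matching isolate at each, count hatched over laid per mother, and give substitutions that rescue only below 24°C their own colour as partial suppressors.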